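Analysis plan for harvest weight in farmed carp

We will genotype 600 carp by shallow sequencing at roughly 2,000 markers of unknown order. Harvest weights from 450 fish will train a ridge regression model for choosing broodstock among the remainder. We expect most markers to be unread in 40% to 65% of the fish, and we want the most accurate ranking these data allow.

Correlated markers hold information about one another that mean filling ignores. In cereals, exploiting it improves prediction most when gaps are plentiful, although genotype recovery is then poorest. We will check whether carp benefit too.

Retaining markers up to 70% missing, we will impute each from the others by iterated random forest regression, without harvest weights or rounding. Forest-filled and mean-filled data will then predict weight on the same repeated cross-validation folds. Regardless of masked-call R², we will use the forest provided its accuracy gain exceeds the variation among repeats.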